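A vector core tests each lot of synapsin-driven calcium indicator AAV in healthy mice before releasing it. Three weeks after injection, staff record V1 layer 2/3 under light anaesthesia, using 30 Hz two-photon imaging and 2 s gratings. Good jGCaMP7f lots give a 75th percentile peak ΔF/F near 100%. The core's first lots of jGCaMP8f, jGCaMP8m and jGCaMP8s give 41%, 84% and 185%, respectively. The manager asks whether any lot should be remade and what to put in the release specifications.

Question 1. Do these values identify a defective lot?

Answer. They do not. The expected score is the old benchmark multiplied by the ratio of new to old indicator under matching conditions. For this assay, the ratios to jGCaMP7f are about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. They predict 40%, 85% and 190%, and each lot is close to its prediction. A shared specification would reject good jGCaMP8f while potentially passing poor jGCaMP8s.

Question 2. All three newer indicators give larger single-spike responses than jGCaMP7f. Why can their scores be lower, and how could staff investigate?

Answer. Gratings drive trains of spikes, during which faster decay and a more linear response probably produce less build-up. In addition, frames arrive 33 ms apart and miss short-lived peaks. How much each effect contributes is unsettled. Staff can record a narrow field at about 120 Hz, retain every fourth frame and compare the peak amplitudes. They should do the same with blank periods, because noise inflates maxima. This isolates the sampling loss, which may explain only part of the gap.

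Question 3. How should the specifications be written?

Answer. First fix the analysis. Subtract 0.7 times neuropil, calculate (F − F0)/F0 against the mean of the 0.7 s before the stimulus, and take each cell's preferred-stimulus peak using five trials. Include cells with an evoked increase by one-way ANOVA at P < 0.01, with no fixed ΔF/F minimum.

Next, treat the converted benchmarks as provisional, since the ratios come from limited data. Build acceptance limits from individual healthy mice given verified lots of each indicator. Give responsive fractions separate limits too, because jGCaMP8m and jGCaMP8s reveal more responders. Finally, require new measurements for any other frame rate, stimulus, cell type, expression method, awake preparation or time-averaged score.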